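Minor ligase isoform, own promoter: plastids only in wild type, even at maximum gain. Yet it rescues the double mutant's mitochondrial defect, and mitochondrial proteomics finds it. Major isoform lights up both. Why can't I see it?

Most likely the mitochondrial pool is real but too small to see, which is known as eclipsed distribution. A little ligase can be enough for rescue and mass spectrometry, while extra gain just amplifies background. Look next in the major isoform's knockout, because an abundant paralog can keep a minor isoform undetectable in one compartment.

Transfect your native-promoter fusion into wild-type and knockout protoplasts in parallel, and image about 24 hours later with identical settings. Prefer a healthy, verified single mutant, since a sick double complicates interpretation. Also transfect wild type with a UBQ10-driven version. Mitochondrial signal in both the knockout and the overexpression supports targeting, while overexpression alone could be mistargeting.

Use MitoTracker, dye-only cells of each genotype, and the tagged major isoform as a positive control. Let the plastids saturate, use photon counting if available, and measure inside mitochondria well away from them in single optical sections. In stable lines, try root tips, where chlorophyll won't interfere, but a negative there excludes little.

There are three explanations to separate:

- The pool depends on genotype. Signal in the knockout but not wild type points here. The mechanism and how often this happens are unknown, so check your gene's transcript for compensatory induction and confirm by add-back or a second allele. Report both backgrounds, since the mutant doesn't tell you the wild-type amount.
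- The pool is always tiny. Rescue without visible signal points here. Remove the competing plastid signal with split GFP, putting GFP11 on the ligase's C terminus and targeting GFP1-10 to the mitochondrial matrix. Include a plastid-only protein and GFP1-10 alone as negatives.
- The reporter misses the mitochondrial form. Suspect this if you rescued with a different construct, and test whether the fusion itself rescues. An upstream start codon or splice variant may be missing, so rebuild from genomic DNA with the whole 5′ UTR and a C-terminal tag.

If imaging still fails, blot gradient-purified mitochondria after protease treatment with and without detergent, probing for matrix and stromal markers. Also check that the proteomic peptides are unique to the minor isoform, since shared peptides or plastid contamination could explain that hit. Meanwhile, describe it as undetectable in wild-type mitochondria by fluorescence.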